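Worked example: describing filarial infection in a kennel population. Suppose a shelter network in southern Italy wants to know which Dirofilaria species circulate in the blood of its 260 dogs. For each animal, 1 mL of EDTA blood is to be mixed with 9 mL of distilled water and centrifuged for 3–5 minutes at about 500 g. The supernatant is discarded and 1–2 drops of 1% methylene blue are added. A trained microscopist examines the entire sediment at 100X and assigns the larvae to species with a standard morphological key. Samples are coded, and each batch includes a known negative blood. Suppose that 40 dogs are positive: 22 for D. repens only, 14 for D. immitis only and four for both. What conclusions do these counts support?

Let's start with what reaches the slide. This is a Knott concentration test with water in place of the usual dilute formalin, so we should ask whether the larvae survive in recognisable form. Water bursts red cells, but microfilariae have a tough cuticle and tolerate this brief treatment well. They pellet and stain, and reading the entire sediment samples the full millilitre. Fixation can affect exact dimensions, but we have little reason to expect its omission to erase the differences between species.

Next, could we be scoring single infections as mixed? D. immitis larvae are roughly 290–330 µm long, with a tapered head and straight tail, whereas D. repens larvae are roughly 350–385 µm, with a blunt head and often a hooked tail. A trained reader has several features to use and can check an ambiguous larva at higher power. An occasional mistake could shift the four mixed cases, but removing either species from our findings would require systematic misidentification in at least 18 dogs. Nor is four suspiciously many: independent infections would give about 26 × 18/260, or two, and shared mosquito exposure could easily raise that.

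Finally, we are detecting circulating larvae. Immature, single-sex or drug-suppressed infections can be missed, so total infection is probably more common than our counts show. That matters little for the stated question of which species circulate in the blood.

We can conclude that both species are present, with microfilariae detected in 40 of 260 dogs, or 15.4%. Including the mixed cases, D. repens occurs in 26 dogs (10.0%) and D. immitis in 18 (6.9%), with four (1.5%) carrying both. D. repens was the more frequent finding, although the gap is modest. These figures describe microfilaraemia in this shelter population, which contains a potential reservoir of both parasites.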